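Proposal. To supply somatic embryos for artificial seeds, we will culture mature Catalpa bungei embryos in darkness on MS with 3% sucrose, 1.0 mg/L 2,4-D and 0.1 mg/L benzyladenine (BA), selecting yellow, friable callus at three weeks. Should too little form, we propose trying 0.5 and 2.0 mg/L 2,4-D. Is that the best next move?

Review. The fallback changes a dose while keeping the assumptions of a borrowed recipe. If the recipe itself is unsuitable, every variant can fail together, making the material look intractable.

Expect that here. With so little BA, this whole 2,4-D range gives brown callus that dies on subculture, at least in the one genotype characterised. Whether the auxin, the shortage of cytokinin or both are responsible is unknown.

Try MS with 1.5 mg/L BA and 0.2 mg/L naphthaleneacetic acid (NAA), preferably from the outset. Keep the green, compact callus, expected on just over half the explants, because embryogenic tissue comes from it later. Grow it in the light on DKW medium with 2.0 mg/L BA, 1.0 mg/L zeatin and 0.1 mg/L NAA. Once it is yellow-green, return it to MS with 1.5 mg/L BA, 0.2 mg/L zeatin and 0.1 mg/L NAA.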